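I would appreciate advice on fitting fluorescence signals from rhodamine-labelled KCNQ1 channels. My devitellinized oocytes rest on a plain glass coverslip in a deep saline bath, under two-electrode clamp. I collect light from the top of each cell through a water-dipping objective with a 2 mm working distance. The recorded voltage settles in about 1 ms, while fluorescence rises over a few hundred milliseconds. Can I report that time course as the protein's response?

Yes, with the usual controls. Fluorescence can lag for purely electrical reasons when the imaged membrane lies against glass, as in TIRF imaging of a peeled oocyte's underside. That patch charges through a thin, resistive film of saline and needs a hydrated polymer cushion beneath it. Your light comes from the upper surface, which faces open bath and follows the recorded voltage closely. Keep your plain coverslips.

Record sweeps without a voltage step to correct for bleaching, and express each response as a fractional change from its baseline. Average repeated sweeps, allowing full recovery at the holding potential between them. Start the fit after the voltage has settled, using one exponential and adding a second only if the residuals require it. Plot the amplitudes and time constants against voltage.

Label uninjected oocytes as well to check that the signal depends on your channel, and make sure that large currents do not pull the measured voltage away from the command. Your clamp is far faster than the response, so you can attribute these kinetics to the labelled protein.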